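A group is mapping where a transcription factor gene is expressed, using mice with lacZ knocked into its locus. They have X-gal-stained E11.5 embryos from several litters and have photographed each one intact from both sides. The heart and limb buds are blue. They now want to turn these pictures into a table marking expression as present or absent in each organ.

Consider what must happen for an organ to be marked present. Its cells make the enzyme, the enzyme deposits blue product, and an observer sees that product and assigns it correctly. An absent mark can arise at the last step alone.

The liver is blood-coloured and lies just under the heart, which probably explains why its stain can be overlooked or credited to its neighbour, although that explanation is untested. Neither error need leave the observer feeling doubtful. It follows that a liver negative requires sections however clear the photograph looks, especially when the heart is positive or the locus is accessible in fetal liver.

Sections help only if the product survives, and xylene can dissolve it. Therefore, go from 70% ethanol through 80%, 95% and three absolute ethanol baths straight into paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes apiece.

Cut both organs at 5 µm, so that the heart shows whether stain was retained. Finally, exclude artefacts by requiring blue within liver cells on two or more sections, repeated across embryos and absent from a wild-type littermate.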